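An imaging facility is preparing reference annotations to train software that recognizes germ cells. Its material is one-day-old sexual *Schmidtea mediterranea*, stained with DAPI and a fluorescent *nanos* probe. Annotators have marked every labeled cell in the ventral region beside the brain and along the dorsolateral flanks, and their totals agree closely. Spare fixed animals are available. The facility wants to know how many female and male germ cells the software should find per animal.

Start from what produces a mark. A probe reports a transcript in any cell that makes it. If a region holds G germ cells and S other cells expressing *nanos*, annotators record N = G + S. Their agreement says nothing about S, because its signal is real.

Separating the terms requires a second observation. Germ cells also express *piwi-1*, whereas the extra cells lack it. Neoblasts express *piwi-1* too, so only the overlap identifies G. With f as the fraction of *nanos*-positive cells carrying *piwi-1*, it follows that G = fN, and the inflation is 1/f.

Beside the brain at this age, f is roughly 0.4, so N is about 2.5 times too large. Dorsolaterally, f is essentially 1. Requiring *klf4l* instead would recover only a little over half of the female G.

Therefore, stain the spare animals for both transcripts and annotate nuclei surrounded by both signals within single optical sections. This also measures f, which rests on limited evidence and cannot be carried to other ages, strains or species. Label the remaining *nanos* cells separately as probably somatic.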